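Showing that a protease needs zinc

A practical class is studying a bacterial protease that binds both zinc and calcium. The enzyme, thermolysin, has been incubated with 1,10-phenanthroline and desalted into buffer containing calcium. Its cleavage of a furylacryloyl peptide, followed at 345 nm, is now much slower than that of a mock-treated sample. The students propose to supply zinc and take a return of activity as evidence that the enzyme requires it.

Such a test depends on the chelator leaving a protein that can reload. That condition can fail with the collagenase T peptidase domain, where activity lost during overnight phenanthroline treatment returns with neither zinc, calcium nor both. That domain calls for EDTA followed by both metals, which gives a few-fold rise from a substantial baseline, although experience varies among laboratories and recovery should be checked directly.

The enzyme here, however, is thermolysin, whose reactivation after zinc removal by phenanthroline is well established. Sparing calcium is useful because calcium stabilizes this protein against self-digestion. The students should proceed as proposed.

Keep calcium in all buffers. Divide the treated and mock samples, leave one portion of each unsupplemented, and add zinc to the others in small increments, since a large excess inhibits thermolysin. Measure initial rates at equal enzyme and substrate concentrations. Calculate percentage activity as 100 × (treated rate with zinc)/(mock rate with zinc). A return toward the mock rate, absent from the unsupplemented portion, demonstrates the zinc requirement.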